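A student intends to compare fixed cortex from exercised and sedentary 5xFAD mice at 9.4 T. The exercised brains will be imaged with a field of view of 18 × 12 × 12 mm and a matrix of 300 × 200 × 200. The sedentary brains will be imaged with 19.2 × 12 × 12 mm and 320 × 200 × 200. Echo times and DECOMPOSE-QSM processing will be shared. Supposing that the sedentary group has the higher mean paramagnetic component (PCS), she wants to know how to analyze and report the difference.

Field of view divided by matrix size comes to 60 µm on every axis in both protocols. The settings look different, but the voxels are equal.

**Question 1. Why is that worth calculating before interpreting PCS?**

In fixed amyloid-model mouse cortex at 9.4 T, downsampling the data and rerunning DECOMPOSE-QSM increases regional mean PCS and decreases the magnitude of the diamagnetic component, |DCS|. Someone who expects larger voxels to weaken both components could mistake that increase for added iron. The warning sign is that the group with higher PCS also has larger voxels. Here, 18 mm divided by 300 and 19.2 mm divided by 320 both give 0.060 mm, as does 12 mm divided by 200. The warning sign is absent.

**Question 2. Does either dataset need to be brought to another resolution?**

No. Scans with a common voxel size and pipeline need no cross-resolution adjustment. Had the sedentary voxels been wider, she would have cropped the exercised group's k-space to match, at a fixed field of view, and repeated the whole reconstruction. In her actual design, the longer field of view simply holds twenty more voxels of the same width. Cropping just one group would introduce the very mismatch that she needs to avoid.

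**Question 3. What should she do, from raw data to report?**

She should apply the shared phase unwrapping, background removal, inversion and decomposition to each brain. Next she should define the same anatomical regions in all animals and exclude prominent vessels and artifacts. She should then calculate mean PCS and |DCS| per animal and compare the groups with her usual statistical test. Because PCS is not specific to iron, the wording should stay with what was measured. If the test supports the difference, she should report higher cortical paramagnetic susceptibility in sedentary mice, measured at 60 µm in both groups.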